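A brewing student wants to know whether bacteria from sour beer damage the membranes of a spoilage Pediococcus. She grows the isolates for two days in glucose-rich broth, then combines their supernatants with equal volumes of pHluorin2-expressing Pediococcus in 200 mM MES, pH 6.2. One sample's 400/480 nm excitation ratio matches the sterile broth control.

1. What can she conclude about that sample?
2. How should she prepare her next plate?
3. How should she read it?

1. Calling it inactive could discard a real producer. Acidic, lactate-rich supernatant can erase both excitation peaks despite the MES, making normal and low ratios equally unreliable.
2. She should adjust supernatants to pH 6.2 with NaOH before mixing. The effect is not established for Pediococcus, so she should also compare raw and neutralized control spectra.
3. She should excite at 400, 440 and 480 nm, collecting at 520 nm. A ratio counts only when F440 is below the mean of the other two readings. Otherwise, she checks pH and retests.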